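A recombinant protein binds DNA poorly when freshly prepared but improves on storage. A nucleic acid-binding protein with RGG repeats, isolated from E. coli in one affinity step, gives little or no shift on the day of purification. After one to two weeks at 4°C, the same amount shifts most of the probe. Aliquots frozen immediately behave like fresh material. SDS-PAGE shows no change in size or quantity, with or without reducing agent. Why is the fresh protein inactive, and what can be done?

Most likely, the fresh protein is already occupied by E. coli RNA. RGG regions bind RNA avidly and often carry it through a single affinity step. At 4°C, trace RNases slowly degrade it and free the binding sites, whereas freezing halts that process. None of this would show on a protein-stained gel, and your gels argue against proteolysis or disulfide-linked oligomers.

Check the A260/280 of a frozen aliquot. Clean protein reads about 0.6, and values near or above 1 indicate substantial nucleic acid. Aged material may read just as high because the fragments remain in the tube. The more decisive test is to treat a thawed aliquot with DNase-free RNase A, about 10 to 50 µg/ml for 30 minutes at room temperature, and compare its shift with mock-treated and aged protein. Include a lane with only RNase and probe, since RNase A can itself bind DNA. Restored binding identifies RNA as the inhibitor.

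A shift that stays weak doesn't rule RNA out, because RNase can leave protected RNA bound or make the protein precipitate. Spin the treated sample and check that the supernatant retains the protein, shows no RNA on a stained agarose gel, and has an A260/280 of about 0.5 to 0.7 after removing digestion products.

For the next prep, treat the lysate with Benzonase at about 25 U/ml with 2 mM MgCl2 for 30 to 60 minutes, which removes DNA too. Keep NaCl at or below 150 mM during digestion, then raise it to 1 M before clarifying. Wash the column with 20 volumes of 1 M NaCl buffer, if your tag allows it, and follow with a heparin column, loading at 100 to 150 mM salt and eluting with a gradient. Add EDTA to the binding reaction to protect the probe from residual Benzonase.

If the ratio stays high, try anion exchange, where RNA usually elutes at higher salt than protein, or wash with 6 to 8 M urea on the column and refold if the protein is His-tagged. You can also precipitate the nucleic acid with about 0.1 to 0.3% polyethyleneimine in 1 M NaCl, though the protein may come down too. Retest DNA binding after any of these. Stripped RGG proteins often become less soluble, so freeze small aliquots in 300 to 500 mM salt with 10% glycerol.

Should the ratio already be low and RNase do nothing, consider slow refolding or noncovalent assembly, and compare fresh and aged samples by size exclusion.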